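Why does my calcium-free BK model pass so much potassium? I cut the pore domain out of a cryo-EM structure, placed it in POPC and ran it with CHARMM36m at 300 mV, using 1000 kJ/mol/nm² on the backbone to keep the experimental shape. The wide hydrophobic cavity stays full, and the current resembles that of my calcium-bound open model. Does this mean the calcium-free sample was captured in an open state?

You cannot tell yet, because your restraints may be keeping it wet. The BK cavity can dewet once the inner helices edge together and point hydrophobic residues inward. Allowing that motion can cut current by roughly an order of magnitude.

Apply the following procedure to both models.

1. Minimize and let the cavity fill for 50 ns with your present restraints.
2. Remove all protein position restraints, which is the decisive change. Run without voltage for 200 ns or longer, until cavity water, opposite-helix Cα distances, side-chain orientations and hinge hydrogen bonds level off.
3. Run five to ten unrestrained microsecond replicas in 1 M KCl, setting the field to 300 mV divided by box height. Current equals net crossings times the elementary charge, divided by time.

Call it non-conducting if both hydration and current end up far beneath the open model's. A couple of dozen waters may remain. Check that compaction is slight, recurs, spares the open model and preserves the tetramer. Even then, you have not proved that this is the physiological closed state.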